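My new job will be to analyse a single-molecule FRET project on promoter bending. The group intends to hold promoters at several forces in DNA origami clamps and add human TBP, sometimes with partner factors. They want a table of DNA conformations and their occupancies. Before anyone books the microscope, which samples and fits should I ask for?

My instinct is that if bare clamps match bare duplex, the frame is harmless and anything new must be bending. That reasoning skips a case. With both origami and TBP in the sample, an additional population turns up at efficiencies of roughly 0.4–0.5, and it isn't there for duplex plus TBP. So I need four kinds of sample: duplex and clamp, each with and without protein. Duplex with protein is the one I must insist on.

If it lacks the middle population, I can say that the population requires the construct. I can't say why, since both a spurious signal and real partial bending remain possible.

One Gaussian will do without protein. For clamps with protein, I'll try three, initially letting the middle area float wherever the outer peaks are distinct. Being present everywhere doesn't make it equally large everywhere, and wrongly pinning it could skew my occupancies.

If it proves origami-dependent and steady across forces, promoters and proteins, I'll pin its area and give it a nuisance column, separate from the conformations.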